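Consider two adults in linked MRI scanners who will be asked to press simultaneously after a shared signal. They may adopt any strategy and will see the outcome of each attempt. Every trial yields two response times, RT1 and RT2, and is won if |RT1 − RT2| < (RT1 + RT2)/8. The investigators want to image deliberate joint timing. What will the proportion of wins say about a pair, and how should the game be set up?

Write the pair's mean response time as m. The margin is then 2m/8, or m/4, so a win depends on both the gap and the time taken.

At m = 0.3 s, the margin is 75 ms. Two people reacting flat out often land within it: among adult couples, racing is common and wins somewhat over half of trials. Speeded reactions may simply be alike, or racers may be settling on speed together and adjusting to feedback. Wins cannot separate those explanations.

At m = 3 s, the margin is 750 ms, so a gap ten times as large passes. Win rate alone therefore cannot measure coordination.

Results differ between labs, so first pilot the game and examine RT distributions and raw gaps. Rescore trials from racers who never played together to estimate what speed achieves without adjustment to that partner.

To make speed less rewarding, we need a margin that shrinks for quick responses without an abrupt step.

1. Express each RT in seconds from the signal.
2. Below 1.6 s, define A = (exp(RT) − 1)/2.5. Otherwise, let A = RT. The curve reaches about 1.58 at the join, making it nearly smooth, though the constants are not known optima.
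3. Award a win when |RT1 − RT2| < (A1 + A2)/8. At 0.3 s, A is about 0.14, giving a margin of 35 ms.
4. Leave room for deliberation with a 5 s planning period and a 6 s timeout, and penalize premature or missing presses.
5. Warn that fast responses make the task harder, concealing the formula and breakpoint.

The narrower margin follows from the arithmetic. Effects on racing, coordination and interbrain coherence are not established, and behavior seen in men in dual fMRI may not carry over to others. Slow margins remain wide, and small gaps alone don't prove coordination, so report gaps with RTs.

Keep the original rule for an exact replication, or if racing is rare or seldom wins. Otherwise, try the penalty and warning together and pilot again.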